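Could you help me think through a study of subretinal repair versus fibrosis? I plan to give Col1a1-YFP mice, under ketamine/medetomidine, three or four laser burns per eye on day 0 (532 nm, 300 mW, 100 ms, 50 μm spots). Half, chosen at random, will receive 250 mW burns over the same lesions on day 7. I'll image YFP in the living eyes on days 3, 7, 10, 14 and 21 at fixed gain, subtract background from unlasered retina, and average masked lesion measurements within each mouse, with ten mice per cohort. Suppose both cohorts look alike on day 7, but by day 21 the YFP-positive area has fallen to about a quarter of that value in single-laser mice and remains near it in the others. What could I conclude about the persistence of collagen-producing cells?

If I imagine this conclusion turning out wrong despite matched day 7 images, my first suspect is the clock. On day 21, the twice-lasered lesions are only 14 days past their last injury, so ordinary healing, restarted a week later, could resemble persistence. For that to explain everything, single-laser lesions would have to stay near their day 7 area through day 14 and then lose three quarters of it in the final week. I think that is less likely than a progressive decline, since single burns generally peak at around a week and then regress. Your schedule also tests it directly, because twice-lasered day 21 can be compared with single-laser day 14.

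Next I wonder whether the signal is really YFP. Subtracting unlasered retina cannot remove autofluorescence from macrophages and damaged pigment epithelium inside a lesion, and a second burn produces more of both. However, that debris would have to supply roughly three quarters of the late area to account for the whole gap. With a bright collagen reporter and a sensible threshold, I would expect a much smaller contribution, which a few twice-lasered reporter-negative mice would measure.

Finally, I ask what is persisting. Area cannot distinguish long-lived cells from continual replacement, and YFP reports recent promoter activity, with a lag from protein turnover. A lag of a few days should affect both cohorts and is unlikely to create a fourfold gap, but replacement does limit how I would word the finding.

I would conclude that a second injury sustains a population of Col1a1-expressing cells through day 21, while that population largely recedes or switches off after one injury. This fits fibrosis versus resolving repair. I would show the comparison at 14 days after the last burn alongside it, expecting the twice-lasered area still to be larger, and would not claim that the same individual cells survived or that the scar is permanent.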